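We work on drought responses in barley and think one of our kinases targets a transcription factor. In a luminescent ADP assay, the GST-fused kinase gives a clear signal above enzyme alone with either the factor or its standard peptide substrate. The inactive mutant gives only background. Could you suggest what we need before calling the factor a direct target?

Repeat the assay without GST. Fusion preparations sometimes phosphorylate additional substrates, and neither of your controls would reveal that. Cleave half your stock, remove the tag and protease, and mock-treat the other half. Test equimolar enzyme on both substrates within the linear range, subtract enzyme-only readings, and divide the factor's signal by the peptide's. An unchanged ratio supports direct phosphorylation in vitro, once you confirm phosphate on the factor. If only the factor's signal disappears, attribute it to the tagged preparation. If both disappear, suspect that the enzyme was damaged.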